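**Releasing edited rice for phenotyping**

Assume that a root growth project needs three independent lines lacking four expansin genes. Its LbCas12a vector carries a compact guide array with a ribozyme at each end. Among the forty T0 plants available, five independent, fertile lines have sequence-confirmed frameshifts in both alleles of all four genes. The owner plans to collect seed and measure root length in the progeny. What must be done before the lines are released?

1. Compare the number of qualifying lines with the number needed. Five exceeds three, so the editing stage has met its goal.
2. Leave the vector as it is. Arrays with only terminal ribozymes can yield few fully biallelic rice plants, which is why new projects start with a dedicated Pol II cassette and ribozymes around each crRNA. Those projects also check it against the array, since outcomes vary by lab. But layout governs how often the desired plants arise, and it has no bearing on the validity of confirmed edits.
3. File the sequences of all eight alleles with each line's record, so that its progeny can be checked against them.
4. Harvest each line separately and confirm inheritance in the seedlings, as for any T0 material. Keeping the families apart lets you see whether independent lines share the phenotype.
5. Release three lines for root measurements with unedited controls, and hold two in reserve. Proceed without another transformation.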